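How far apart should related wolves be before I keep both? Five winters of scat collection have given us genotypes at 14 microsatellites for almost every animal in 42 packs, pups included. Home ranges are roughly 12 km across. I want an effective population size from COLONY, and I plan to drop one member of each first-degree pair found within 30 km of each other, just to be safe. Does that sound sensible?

Use about 12 km, matching one home range. Removing more relatives should in theory raise sibship-based Ne, but with nearly everyone genotyped, thinning well beyond territory scale can lower it by a third or more, possibly because neighbouring breeders get discarded. The evidence is limited, so rerun at smaller and larger distances and report each estimate with its sample size. Then check against a demographic Ne. For European wolves that is roughly the number of packs, so be suspicious of a cutoff that puts you far below 42.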